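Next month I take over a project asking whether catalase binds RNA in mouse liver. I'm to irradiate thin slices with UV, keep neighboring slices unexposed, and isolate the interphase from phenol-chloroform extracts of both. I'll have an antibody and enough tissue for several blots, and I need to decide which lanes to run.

Two lanes won't do. HeLa interphases gain some protein after UV without detectable RNA on it; that isn't established in liver, but I should allow for it. I'll reduce free protein by lithium chloride precipitation, then run equal RNase-treated and untreated portions, plus input and unexposed tissue. Cutting away RNA should bring bound catalase down to its ordinary mass. A clear gain there, seen only with irradiation, earns a binding claim. Without one, catalase stays unproven, as blots can miss binders, and I'll move to an independent assay in intact cells.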